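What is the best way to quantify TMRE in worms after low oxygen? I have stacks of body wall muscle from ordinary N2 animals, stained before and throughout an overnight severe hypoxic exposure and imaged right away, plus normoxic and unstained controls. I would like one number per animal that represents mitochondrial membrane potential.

Images like yours arise from two kinds of staining: TMRE accumulates in polarized mitochondria, and it also marks protein aggregates formed during hypoxia, even in N2. Averaging both can make depolarized muscle look healthy.

After background subtraction, mask the mitochondria in focused slices, keeping dim ones. Find compact bright puncta using one rule for all animals, pad them by a resolution width, and discard those pixels. Your number is the remaining median, normalized to same-day normoxic worms. Record puncta counts and discarded area separately. The bias has not been measured, so compare results with and without exclusion.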